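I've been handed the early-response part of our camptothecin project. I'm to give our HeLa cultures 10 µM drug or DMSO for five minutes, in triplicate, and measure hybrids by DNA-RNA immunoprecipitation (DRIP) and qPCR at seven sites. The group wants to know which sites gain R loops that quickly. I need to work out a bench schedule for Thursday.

I'll wash out the drug and wait 15 minutes before lysing. My instinct is to catch a fast response with a fast harvest, but here that can lose it. At selected loci in human cells, immediate lysis after this pulse hides the transient gains, meaning those gone after an hour of treatment. Even the persistent ones come out smaller. I should expect the same risk at our sites.

First I'll warm fresh medium and prepare lysis buffer with 0.5% SDS and 62.5 µg/ml proteinase K. I'll stagger the dishes and give each its own timer.

At time zero, I add drug or DMSO. At five minutes, I aspirate, rinse with PBS and add drug-free medium. The dish spends 15 minutes at 37°C, and then I remove the medium and lyse. The controls get exactly the same wait, or I'd be mixing up handling with treatment.

The rest is our ordinary DRIP. I'll extract gently, digest the DNA, keep input aside, pull down with S9.6 and run qPCR. I want a spike-in, a negative locus and RNase H-treated aliquots. Then I'll compare normalized percent input between drug and DMSO at each site.

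Why should waiting help? Trapped topoisomerase I leaves nicks that reseal after washout but become permanent in SDS. That much is solid. The idea that they let hybrids fall apart during extraction is the likely explanation, and I shouldn't present it as more than that.

I also have to watch my wording about size. Crosslinking-based R-ChIP indicates that gains exist by the end of the pulse, but hybrids could still grow while my dishes recover. I'll put "five-minute pulse, 15-minute recovery" on the figure and run all six dishes that way.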